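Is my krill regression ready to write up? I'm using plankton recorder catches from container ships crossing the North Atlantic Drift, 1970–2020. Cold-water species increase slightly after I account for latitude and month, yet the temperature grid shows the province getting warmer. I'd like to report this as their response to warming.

Adjusting for latitude and month is standard, but it leaves east–west route changes uncorrected. Sampling bias can exceed the entire warming signal, and in your province the sampled water may well have cooled.

Fit `temperature ~ factor(month) + centered_latitude + year` to the whole provincial grid, then to its sampled cell-months, using your krill binning and weights. Compare both year coefficients with their confidence intervals. Some records agree, especially on shelves. If yours don't, report an increase at the sampled locations, and withhold the warming explanation until you have further evidence.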